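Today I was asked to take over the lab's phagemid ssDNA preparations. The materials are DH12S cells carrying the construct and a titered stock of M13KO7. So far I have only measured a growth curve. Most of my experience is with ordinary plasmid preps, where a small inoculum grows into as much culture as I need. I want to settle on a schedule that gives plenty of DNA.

My plasmid habits would mislead me, because later growth does not reliably multiply ssDNA production here. What counts is the population that first takes up helper. I will grow the whole volume to about OD600 0.6, then infect at a multiplicity of 3–5, beyond which helper is wasted. Starting at 0.05–0.1 would sacrifice most of the yield, and diluting after infection might sacrifice all of it. Reports vary among labs, so my first job is a gel of particle DNA from early and late infections at matched multiplicity, each with and without dilution.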